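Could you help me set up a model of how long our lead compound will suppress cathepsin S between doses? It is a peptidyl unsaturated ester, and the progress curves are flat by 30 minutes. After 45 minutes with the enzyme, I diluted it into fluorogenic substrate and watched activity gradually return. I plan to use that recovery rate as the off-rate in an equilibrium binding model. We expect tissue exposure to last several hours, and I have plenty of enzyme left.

First establish whether the model needs an irreversible step. Your ester could form a tight, dissociable complex within minutes and become permanently attached over hours. Both states give flat progress curves, and a 45-minute incubation could miss a conversion that matters during your exposure.

The essential experiment is to compare recovery after 1 and 12 hours. Check that enzyme and compound survive that long, then mix 100 nM enzyme with 500 nM ester for each duration. Alongside each, incubate a vehicle control and known reversible and irreversible inhibitors. Using fresh enzyme as the overnight control would exaggerate inactivation.

Dilute each mixture 100-fold into substrate at roughly five times Km. Fit curved product traces with P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, in which vᵢ is the starting rate, vₛ the final rate and k the recovery rate constant. Divide vₛ by the rate of the equally aged control to obtain R.

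If R is substantial and unchanged, a reversible model is justified over that period. If R drops towards zero, provisionally add a slow irreversible step. Activity lost by that route returns through new enzyme synthesis, so your present model would probably underestimate the duration of suppression.

Two time points give little basis for a rate constant, and 12 hours may not suit cathepsin S. If R falls, collect more times and plot ln R against preincubation time. Provided the loss is first order, the negative slope gives an apparent rate constant under these conditions and tells you how long to wait. Incomplete initial binding can also inflate early recovery, so repeat at a higher ester concentration.

Finally, low recovery can come from a tight reversible complex. Inspect the traces for upward curvature, then remove free ester and test by native mass spectrometry whether the adduct withstands high collision energy. Quote the preincubation time with every parameter you pass to the model.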